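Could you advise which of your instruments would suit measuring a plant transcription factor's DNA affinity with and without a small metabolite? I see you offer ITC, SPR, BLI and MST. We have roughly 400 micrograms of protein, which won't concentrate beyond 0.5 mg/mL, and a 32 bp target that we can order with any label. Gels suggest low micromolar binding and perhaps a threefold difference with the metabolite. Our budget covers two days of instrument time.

MST is the best fit, because it uses little protein and measures binding in solution. Order the duplex HPLC-purified with a 5′ Cy5 on one strand, plus unlabelled specific and scrambled competitors.

The main limit is concentration. For a 50 kDa protein, 0.5 mg/mL is 10 µM, and standard 1:1 mixing halves that. Mix nine parts protein with one part DNA instead. If the curve still doesn't plateau, the Kd values will be approximate.

Before booking, check that the shifted band itself changes on your gels. If only free probe and well signal change, the metabolite may be affecting precipitation rather than affinity.

- On day one, check for sticking and aggregation, using 20 nM DNA in your binding buffer with 0.05% Tween 20, then run pilot 16-point twofold dilution series. Spin the mixtures with and without metabolite. If fluorescence drops, adjust salt or detergent, since precipitation distorts Kd.
- On day two, run three independent series each with and without saturating metabolite, which should resolve a threefold difference. Match pH and solvent, and include DNA with metabolite alone. Add three with a nonbinding analogue if available, as a specific effect should clearly exceed the analogue's.

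Allow about 20 µg per series, leaving roughly a third of your protein spare. Spin it just before use, and bring the matching buffer.

SPR with biotinylated DNA on a streptavidin chip is the fallback if MST gives little signal, or if you want kinetics, so order that oligo too. BLI uses the same DNA but needs more protein per concentration and is less sensitive. I'd skip ITC, since your stock is marginal for this affinity and would cover only a few runs.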